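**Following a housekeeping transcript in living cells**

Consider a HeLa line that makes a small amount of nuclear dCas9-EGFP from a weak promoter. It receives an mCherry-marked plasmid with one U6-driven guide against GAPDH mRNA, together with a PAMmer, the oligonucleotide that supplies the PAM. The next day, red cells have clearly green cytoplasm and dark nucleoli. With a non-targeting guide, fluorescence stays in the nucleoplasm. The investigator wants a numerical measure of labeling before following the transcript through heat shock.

Most investigators would keep this plasmid and measure how much fluorescence has left the nucleus. Here that is the correct choice.

A single cassette becomes a problem when cells make more dCas9 than their guide can load, as may happen under a CMV promoter. Unloaded protein then gathers in nucleoli, and even a plentiful transcript may go unseen. The remedy is to put three to six complete guide cassettes on one plasmid and, if possible, reduce dCas9 with an inducible promoter. These HeLa cells, however, make little protein to begin with. Their dark nucleoli and guide-dependent cytoplasmic signal are consistent with an adequate supply, so the ordinary procedure applies.

1. Transfect the targeting and non-targeting plasmids in parallel, using equal amounts of DNA. Include the PAMmer, because guide alone relocates only part of the protein.

2. Image after about 24 hours, holding the settings constant and avoiding saturated pixels.

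3. Choose about 100 cells per condition by their mCherry signal. Choosing by green cytoplasm would favor the expected answer.

4. Outline each nucleus and its cytoplasm, and measure background in a cell-free area. Calculate (mean cytoplasmic intensity − background)/(mean nuclear intensity − background). Targeted cells should have higher values than controls.

5. Fix a parallel sample and test for colocalization with GAPDH single-molecule FISH probes. Movement into the cytoplasm does not by itself identify the bound RNA. As a further check, a PAM-proximal mismatch in the guide should weaken labeling.

6. Verify that labeling leaves GAPDH RNA and protein levels unchanged, for example by RT-qPCR and immunoblotting.

Once these checks pass, the heat shock experiment can go ahead with the existing construct. Because the balance of guide and protein depends on the expression system, inspect the nucleoli again whenever the promoter or cell line changes.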